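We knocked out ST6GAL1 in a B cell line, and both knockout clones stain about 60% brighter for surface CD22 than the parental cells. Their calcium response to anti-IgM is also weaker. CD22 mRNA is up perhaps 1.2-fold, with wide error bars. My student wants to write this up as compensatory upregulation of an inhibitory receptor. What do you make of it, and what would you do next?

I wouldn't call it compensation yet. The mRNA result is inconclusive, and both phenotypes could follow directly from losing the α2,6-linked sialic acids that CD22 binds in cis.

The brighter staining may reflect better antibody access to unmasked CD22. A real increase through altered internalisation or turnover is next on my list, with transcription last. The weaker calcium response fits work in St6gal1-deficient mice, where CD22 associates more with the BCR and deleting CD22 restores signalling. That mechanism needs no extra CD22.

I'd work through it in this order:

- Treat parental and knockout cells with a sialidase that cleaves α2,6 linkages, such as the Arthrobacter enzyme, for 30 minutes at 37°C. Include mock controls and confirm loss of SNA binding. If parental CD22 staining rises to match the treated knockouts, masking probably explains the gap.
- Stain at saturation with a second antibody outside the ligand-binding domain, and blot with one against the cytoplasmic tail. More surface staining with unchanged total protein suggests redistribution. If total protein rises too, repeat the qPCR and measure turnover.
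- Check surface IgM and run an anti-IgM dose response with an ionomycin control. Subclones often differ in BCR level, which alone could weaken the response.
- Re-express ST6GAL1, ideally alongside a catalytically inactive version. Two clones are reassuring, but rescue is stronger evidence when your comparator is a bulk parental line.
- Knock out CD22 in both backgrounds, using pools to avoid more clonal variation. If the calcium difference disappears, it depends on CD22. Increased CD22 phosphorylation and SHP-1 recruitment after stimulation would support that.

The first three should take about a week and will tell you which paper you're writing. For now, your student can say that ST6GAL1 knockout clones show increased anti-CD22 staining and reduced BCR-induced calcium flux. Even if the protein increase is real, I'd drop "compensatory", since more inhibitory receptor would be expected to deepen the signalling defect.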